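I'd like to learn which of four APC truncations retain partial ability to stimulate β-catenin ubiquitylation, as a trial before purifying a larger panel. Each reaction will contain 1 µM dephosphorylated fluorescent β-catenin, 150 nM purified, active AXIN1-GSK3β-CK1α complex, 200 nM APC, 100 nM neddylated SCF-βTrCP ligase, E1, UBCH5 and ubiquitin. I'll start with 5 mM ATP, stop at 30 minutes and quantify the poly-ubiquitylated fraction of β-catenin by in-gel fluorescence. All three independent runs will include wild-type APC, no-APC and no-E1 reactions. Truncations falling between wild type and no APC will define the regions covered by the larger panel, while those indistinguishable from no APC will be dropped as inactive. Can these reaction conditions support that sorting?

I need a readout in which no APC, partial activity and wild type give distinguishable values. The no-E1 reaction defines the gel background, the ligase is already neddylated, and 5 mM ATP far exceeds what phosphorylation and chain building on 1 µM substrate should need. APC at 200 nM slightly exceeds the AXIN1 complex, which seems reasonable for comparing variants. Starting with dephosphorylated β-catenin keeps any APC effect on phosphorylation in play.

What happens without APC, though? AXIN1 binds β-catenin and both kinases itself, and βTrCP recognizes the resulting phosphodegron directly. My baseline is therefore a working reaction that APC accelerates. At 1 µM β-catenin, AXIN1 may also need less help capturing substrate than it would at low concentrations.

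How much work would exhaust the substrate? Each kinase complex must process about seven β-catenins, or roughly 27 phosphates, which is about one per minute over 30 minutes. Each ligase must handle ten substrates, or one every three minutes. Those are modest demands on active enzymes, so I can't rule out the no-APC reaction approaching completion. The poly-ubiquitylated fraction also stops increasing once a molecule has a chain, so quite different rates could give the same endpoint.

Would the controls protect me? They would expose a complete collapse of the gap between wild type and no APC, but a narrowed gap could still mislead. As an illustration with first-order kinetics, if no APC reaches 85%, a truncation that is 50% faster reaches 94% and a much faster wild type approaches 100%. With three gel measurements, I might resolve wild type and still discard that useful truncation as inactive.

The components look suitable, but I wouldn't sort on an untested 30-minute endpoint. I would first run one time course with wild type and no APC, sampling at about 2, 5, 10, 20 and 30 minutes. I would then run the four truncations at a time when wild type is still rising and stands well clear of no APC.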